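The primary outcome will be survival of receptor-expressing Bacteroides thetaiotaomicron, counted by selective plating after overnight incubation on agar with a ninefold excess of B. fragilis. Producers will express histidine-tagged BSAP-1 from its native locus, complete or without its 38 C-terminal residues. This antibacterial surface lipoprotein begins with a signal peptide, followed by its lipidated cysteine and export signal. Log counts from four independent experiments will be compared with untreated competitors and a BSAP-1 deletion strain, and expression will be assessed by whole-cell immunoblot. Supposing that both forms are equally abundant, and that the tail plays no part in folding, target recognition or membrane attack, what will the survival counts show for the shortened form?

Let's follow one shortened molecule from the ribosome. Its signal peptide emerges first and sends it through the inner membrane. The cysteine is lipidated, the peptide is cleaved, and the lipoprotein machinery carries it to the outer membrane, where the export signal beside that cysteine directs it to the surface. Every address label we have used is at the N-terminus, and all are intact.

We should ask whether it could nevertheless get stuck inside, since a whole-cell blot would count trapped and exposed protein alike. For that to happen, the tail would need to carry a second export signal or keep the protein properly folded. We have excluded a folding role by assumption, and C-terminal secretion signals, such as those of type IX substrates, belong to a different route from the one this lipoprotein takes. Trapping is therefore unlikely, and it would have to be substantial to matter with nine producers per target overnight.

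Now we take the target cell's view. It spends hours packed among producers, meeting similar amounts of surface or vesicle-borne BSAP-1 from either strain. Under our assumptions, both forms recognise its receptor and attack its membrane equally well, and both carry the tag.

We should therefore see the shortened form kill about as well as the complete form. Their log survivor counts should be similar, and well below those with the deletion strain or untreated competitors.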